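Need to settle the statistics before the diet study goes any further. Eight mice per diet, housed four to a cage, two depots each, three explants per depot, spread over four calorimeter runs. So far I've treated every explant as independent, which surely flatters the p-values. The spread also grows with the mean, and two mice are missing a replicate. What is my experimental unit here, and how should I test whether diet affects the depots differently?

Your experimental unit is the cage, since cagemates share their food, so you have two per diet. Mice and explants improve precision but don't replicate the diet.

I'd log-transform heat output to handle the growing spread, then test the diet-by-depot interaction in a mixed model. With lmerTest in R and unique cage and mouse IDs:

`lmer(log(heat) ~ diet*depot + factor(run) + (1|cage) + (1|cage:depot) + (1|mouse) + (1|mouse:depot), data = d)`

- Use Kenward-Roger degrees of freedom, and report each depot's diet effect as a ratio with its confidence interval.
- Keep the two incomplete mice, since the model handles unequal replication.
- Check that runs contained both diets. If each held one cage, drop run, which is then inseparable from cage.

If the fit is singular, average the logged explants, take the between-depot difference for each mouse, and compare cage means of those differences by t-test. That tests the same interaction, with only two degrees of freedom, so a nonsignificant result says little. Comparing eight mice against eight assumes no cage effect and should be labelled exploratory.

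The best investment now is more cages. Housing in pairs, aim for at least four to six cages per diet, with both diets in every run and each mouse's depots measured together.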